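Dear student,

A treatment can transform a specimen and spare the one feature that we need. People throw away biotin-tagged brain sections after checking them with a dark stain, assuming that protein capture is now blocked. Yet hot detergent extraction can yield profiles like those of unstained tissue, probably by uncovering the firmly attached biotin.

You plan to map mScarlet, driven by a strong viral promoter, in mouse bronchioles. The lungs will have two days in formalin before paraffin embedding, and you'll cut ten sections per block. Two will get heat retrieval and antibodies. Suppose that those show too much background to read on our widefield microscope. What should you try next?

You could spend weeks repairing a substitute for a signal that may never have disappeared. Your spare sections resemble those discarded ones, with fluorescence as the feature presumed lost. But whereas heat helps to recover the tagged proteins, it may finish off your signal, so use slides that haven't had retrieval.

Strongly expressed mScarlet can still glow after formalin and paraffin, probably because a fraction of so much protein suffices. Dewax a spare in two 3-minute xylene changes, rehydrate through graded ethanols, and mount with DAPI. Image it and reporter-negative lung identically, looking for red that follows cell outlines. This doesn't work in every lab, so include a known positive. Keep the adjacent section to immunostain, with retitrated antibody, for confirmation or if you see little.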